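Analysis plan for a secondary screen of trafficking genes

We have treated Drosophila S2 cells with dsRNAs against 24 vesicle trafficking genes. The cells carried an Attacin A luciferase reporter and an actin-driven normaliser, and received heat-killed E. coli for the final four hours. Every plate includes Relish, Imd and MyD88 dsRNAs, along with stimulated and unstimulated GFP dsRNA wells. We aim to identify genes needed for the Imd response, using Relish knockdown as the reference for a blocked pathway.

Relish will be retained as the blocking control. It becomes misleading when S2 cells are stimulated with Spätzle and read with a Drosomycin reporter, because that Toll response needs Relish and Dorsal without needing the upstream Imd components tested. Reports of this are mixed, so anyone adding such an arm should check their own cells and assign pathways with MyD88 and Imd knockdowns. Our plates measure Attacin A after E. coli, a standard Imd response in which Relish has its textbook role.

The analysis will proceed as usual.

1. We will divide the reporter by the normaliser to obtain R for each well.
2. We will calculate percent activity within each plate as 100 × R(knockdown) / R(stimulated GFP).
3. We will accept plates on which Relish and Imd knockdowns approach the unstimulated value while MyD88 knockdown largely preserves induction.
4. We will shortlist genes that reproducibly lower activity without collapsing the normaliser.

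Shortlisted genes will be retested with independent dsRNAs, then examined in infected and uninfected flies using several target genes.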